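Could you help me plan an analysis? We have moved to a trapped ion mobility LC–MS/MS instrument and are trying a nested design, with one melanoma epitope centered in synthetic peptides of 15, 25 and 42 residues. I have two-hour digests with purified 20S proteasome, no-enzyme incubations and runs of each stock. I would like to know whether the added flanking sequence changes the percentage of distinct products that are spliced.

Expect the 15-mer to score highest even if the flanks have no special effect. Products keeping an original end are about half spliced, versus roughly 13% of internal ones, and your longer constructs mostly add interior. Ion mobility does not remove that effect.

Clean the lists first. Subtract the no-enzyme products, then search your stocks for deletions and other synthesis errors, and drop products sharing those junctions. The proteasome can cut faulty chains into convincing mimics that your controls will miss.

Next, call a product terminal if any part of it, including either splice partner, contains that construct's first or last residue. Call the rest internal, and flag uncertain mappings. Calculate the spliced fractions T and I for these two classes, and the terminal fraction of all unique products, w. The overall share is wT + (1 − w)I.

Plot all three against length. If only w changes, the mix of products explains your trend. Use internal products to look for flank effects, and confirm important ones with an independent synthesis. My percentages are provisional, so measure your own on this instrument.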